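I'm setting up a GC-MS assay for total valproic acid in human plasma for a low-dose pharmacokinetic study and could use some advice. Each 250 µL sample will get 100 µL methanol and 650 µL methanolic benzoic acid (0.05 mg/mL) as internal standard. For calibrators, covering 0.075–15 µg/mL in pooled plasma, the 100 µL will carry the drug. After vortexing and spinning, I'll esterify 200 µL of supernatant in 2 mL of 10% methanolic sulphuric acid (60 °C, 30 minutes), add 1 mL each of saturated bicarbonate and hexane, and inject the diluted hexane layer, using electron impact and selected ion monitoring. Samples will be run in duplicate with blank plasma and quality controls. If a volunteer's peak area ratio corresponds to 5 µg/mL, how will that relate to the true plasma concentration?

The calibrators and samples each contain 250 µL of plasma and 750 µL of methanol, with equal internal standard. Benzoic acid differs chemically from valproic acid, so the two may esterify, extract and respond differently. However, any constant difference enters the calibration slope and cancels. Bias requires an individual's plasma to change their relative yield compared with the pool. Only 50 µL of plasma equivalent enters 2 mL of strong methanolic acid, so normal variation should have little effect, provided heating times match.

Incurred drug is albumin-bound, whereas calibrator drug arrives in methanol. Three volumes of methanol denature albumin and release this noncovalently bound drug, making recoveries similar.

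Volunteer plasma also contains valproate glucuronide, which calibrators lack and acidic methanol could partly convert to the measured ester. That error would not cancel, but the conjugate is readily excreted and circulates at a small fraction of the parent concentration. With normal kidneys, its contribution should be roughly a few percent at most.

A reading of 5 µg/mL should therefore correspond to a true total plasma concentration of about 5 µg/mL, within ordinary assay error of roughly 10–15%. With calibrators expressed per volume of plasma, no dilution or recovery correction is needed.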